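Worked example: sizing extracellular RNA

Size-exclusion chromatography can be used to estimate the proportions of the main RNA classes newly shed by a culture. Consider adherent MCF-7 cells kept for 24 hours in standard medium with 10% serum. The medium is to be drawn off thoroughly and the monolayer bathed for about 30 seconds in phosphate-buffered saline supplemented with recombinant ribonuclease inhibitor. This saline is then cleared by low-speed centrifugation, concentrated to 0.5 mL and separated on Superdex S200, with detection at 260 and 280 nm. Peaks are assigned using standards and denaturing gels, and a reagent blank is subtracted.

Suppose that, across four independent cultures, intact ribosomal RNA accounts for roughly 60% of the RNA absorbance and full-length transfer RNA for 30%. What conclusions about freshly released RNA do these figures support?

Superdex S200 separates by size, so ribosomes and long RNAs emerge near the void volume, followed by transfer RNA and then small fragments. Absorbance per unit mass at 260 nm is similar across these RNAs, making peak areas approximate mass shares. The 280 nm trace and gels distinguish RNA from protein.

Could the RNA be left over from the preceding 24 hours, or from the serum itself? Thorough removal leaves only a film, roughly a few per cent of the medium at most. Moreover, serum ribonucleases degrade unprotected RNA, so carryover would contribute mainly fragments and could hardly explain a profile that is 90% intact. The brief, inhibitor-protected rinse preserves RNA close to the state in which it emerged.

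The figures therefore support the conclusion that RNA freshly released during the rinse is mostly intact, comprising about 60% ribosomal and 30% transfer RNA by mass. Transfer RNA, being far shorter, is the more numerous molecule. These proportions describe what left the cells, whichever route it took.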